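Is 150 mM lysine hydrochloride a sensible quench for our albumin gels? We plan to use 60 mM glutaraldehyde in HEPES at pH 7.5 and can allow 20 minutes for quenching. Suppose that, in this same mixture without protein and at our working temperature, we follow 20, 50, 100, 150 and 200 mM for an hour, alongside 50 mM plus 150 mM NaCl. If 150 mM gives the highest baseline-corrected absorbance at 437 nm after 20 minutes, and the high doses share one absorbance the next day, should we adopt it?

**Best answer:** Yes. With those readings, 150 mM is the right choice.

People get into trouble when they pick a high dose because more ought to be faster, or because it looks dark the next morning. Lysine hydrochloride carries salt, which slows color formation. In protein-free solution with 15 mM glutaraldehyde and 15 mM phosphate at pH 7.0 and 25 °C, color develops fastest around 50 mM, and 200 mM lags behind even 20 mM. However, 50 mM is neither a universal optimum nor a fixed ratio to glutaraldehyde.

Your choice would come from early readings in your own buffer, at your own glutaraldehyde level and stopping time. That is how a dose should be chosen when conditions differ. To finish the job:

1. Use the baseline-corrected 437 nm readings from the first hour, taken in clear solutions at matched pH.
2. Divide each by the 24-hour absorbance common to the high doses, which you take to represent full conversion. Every curve gets the same divisor, so your ranking stays as it is.
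3. Compare the fractions at 20 minutes. The largest identifies your dose, and one minus that fraction estimates the glutaraldehyde remaining as judged by color.
4. Compare the NaCl tube with plain 50 mM to see what added salt does in your mixture. It has the same added chloride as the 200 mM tube. Even if salt slows it, the winning dose still wins, since its curve already includes the effect of its own salt.
5. Include the 20 minutes in the gels' cross-linking time, and try a wash afterward.

These readings describe color in solution, so if residual aldehyde in the gels is critical, measure it with a lysine-tolerant assay that does not depend on that color. For choosing the dose, your time course is enough. Go ahead with 150 mM.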